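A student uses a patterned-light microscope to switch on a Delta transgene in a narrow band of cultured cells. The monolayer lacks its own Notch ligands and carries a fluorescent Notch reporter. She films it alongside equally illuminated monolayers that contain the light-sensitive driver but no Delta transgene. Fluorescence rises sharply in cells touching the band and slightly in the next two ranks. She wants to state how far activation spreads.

**1. What should she add before quoting a distance?**

She should induce the same transgene in cells lacking Notch receptors, and give those cells their own driver-only baseline. That makes four groups: ligand-null with and without the transgene, and receptor-null with and without it. The parent line, construct, reporter and illumination should match. This pair deserves priority over a wild-type positive control.

Her present comparison captures every consequence of making Delta, including any stress or crowding that alters fluorescence nearby. Distant cells could therefore brighten without receiving a Notch signal. The receptor-null pair reveals how much brightening occurs when signalling is impossible. Its separate baseline matters because losing receptors may itself change resting fluorescence.

**2. How does she turn the films into a range?**

She assigns each cell a rank from membrane outlines, checking for gaps in the band and setting aside cells between two sources. Blind to group, she measures mean fluorescence per rank and culture at a fixed time. She begins with at least five independent cultures per group and uses their variance to plan further replicates. For each rank, she calculates:

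Specific effect = (ligand-null with transgene − its baseline) − (receptor-null with transgene − its baseline).

She attaches a confidence interval across cultures. The range ends at the farthest rank with a clear specific increase, provided all intervening ranks respond. If the outer ranks brighten equally in both backgrounds and only the first shows an excess, the detectable range is one cell.

**3. What could undermine her conclusion?**

Clear activation beside the receptor-null band would suggest that the control can still signal, so she checks that first. She then asks whether outer cells track their inner neighbours, because brightening regardless of the neighbour argues against relay. The calculation also assumes similar nonspecific effects in both lines, and a small sample cannot exclude weak spread.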